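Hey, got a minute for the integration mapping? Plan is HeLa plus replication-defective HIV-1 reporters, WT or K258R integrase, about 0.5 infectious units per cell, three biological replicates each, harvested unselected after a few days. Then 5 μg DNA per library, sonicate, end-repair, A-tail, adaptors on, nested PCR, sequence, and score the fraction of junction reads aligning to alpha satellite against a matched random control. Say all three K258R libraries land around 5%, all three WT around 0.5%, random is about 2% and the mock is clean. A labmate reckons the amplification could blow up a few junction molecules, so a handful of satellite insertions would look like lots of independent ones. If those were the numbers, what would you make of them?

I'd read that as a real shift in targeting. K258R would be hitting alpha satellite about ten times as often as WT and 2.5 times as often as random, while WT sits about fourfold below random.

Nested PCR does amplify unevenly, but consider what your labmate's explanation needs. Five micrograms is roughly half a million HeLa genomes, so at your dose each library starts with something like 100,000 or more proviruses. Even 1% recovery leaves over a thousand independent junctions, and a few days without selection gives no clone time to take over. For a handful of molecules to supply 5% of reads, they'd have to be heavily over-amplified. Such jackpots are erratic, so you'd expect an outlier library, with either genotype affected. They wouldn't plausibly give 5% in all three mutant replicates and 0.5% in all three WT. Any consistent PCR preference for satellite would apply to both vectors.

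Counting distinct junctions and shear points will give you the number of independent events for the write-up, but I'd expect the enrichment to hold.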